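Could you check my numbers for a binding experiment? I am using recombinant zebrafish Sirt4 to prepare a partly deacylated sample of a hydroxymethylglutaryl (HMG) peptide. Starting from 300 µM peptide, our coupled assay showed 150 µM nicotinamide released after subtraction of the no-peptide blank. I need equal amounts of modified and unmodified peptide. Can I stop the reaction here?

You probably have only about 60 µM product, with 240 µM still modified. Although it is a good substrate, HMG peptide also makes Sirt4 hydrolyze NAD⁺ without deacylation, which your peptide-free blank cannot capture. Expect roughly 40% of the nicotinamide to represent product.

That fraction is tentative, so measure it for your zebrafish enzyme. Quench starting and final aliquots with equal volumes of 0.5% trifluoroacetic acid, quantify both peptide forms by HPLC against standards, and divide product by net nicotinamide. An acetyl control should give nearly 1. Let HPLC decide when you have reached half conversion.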